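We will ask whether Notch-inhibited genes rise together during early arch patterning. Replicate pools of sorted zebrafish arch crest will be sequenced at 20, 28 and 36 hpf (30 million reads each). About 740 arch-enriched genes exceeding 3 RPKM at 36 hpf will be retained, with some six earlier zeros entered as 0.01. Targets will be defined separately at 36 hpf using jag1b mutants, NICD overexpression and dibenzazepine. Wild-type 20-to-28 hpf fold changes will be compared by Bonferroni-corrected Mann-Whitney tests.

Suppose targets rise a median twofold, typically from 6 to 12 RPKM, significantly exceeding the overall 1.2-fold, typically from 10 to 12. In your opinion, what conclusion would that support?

Let's put the two typical trajectories on the board: targets go from 6 to 12 RPKM, and the overall set goes from 10 to 12. Since the targets start lower, we should ask whether small denominators inflate their ratios. A zero entered as 0.01 can certainly produce an enormous fold change, but we have only about six among 740 genes, and medians and rank tests are insensitive to how extreme those few become. For a typical target, assuming a 2 kb transcript, 6 RPKM at 30 million reads gives roughly 360 reads. Counting noise is then around 5%, whereas turning a 1.2-fold rise into a doubling requires a systematic 40% underestimate of the starting value. So this doesn't explain our result.

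Next we ask whether selection built in the rise. Keeping genes expressed at 36 hpf can favor those that increase during development, but our comparison set passed the same filter. We also defined targets through separate perturbations at 36 hpf, without using their 20 or 28 hpf values. We therefore haven't picked genes for accidentally low early readings that would then regress toward the mean.

Finally, we should consider what a pooled measurement means. A doubling could reflect more transcript per cell or an expanding share of crest cells expressing the gene. Either could contribute substantially, but both are real features of arch patterning, so this limits the mechanism we can claim while leaving the group trend intact.

We can conclude that genes inhibited by Notch at 36 hpf tend, as a group, to rise more strongly between 20 and 28 hpf than arch-enriched genes overall, about twofold against 1.2-fold. That fits the idea that Notch restrains a program being activated during early patterning. It doesn't show that Notch activity falls in that interval, that the targets are direct, or that they rise in the same cells.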